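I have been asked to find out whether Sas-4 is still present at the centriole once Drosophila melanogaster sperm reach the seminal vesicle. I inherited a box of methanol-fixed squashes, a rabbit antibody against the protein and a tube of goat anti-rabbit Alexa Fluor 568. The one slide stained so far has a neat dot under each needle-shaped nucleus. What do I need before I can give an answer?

That dot could be the goat antibody itself. Most goat and donkey IgG secondaries tested mark this region of mature fly sperm with no primary present. I will restain with an anti-rabbit alpaca VHH nanobody or chicken IgY secondary. Few of those have been checked, so mine must leave the nuclear base blank when used alone under identical conditions. That control needs mature sperm, since younger cells can look clean regardless. My rabbit primary is also IgG, so I will include matched nonimmune rabbit IgG and confirm any positive with fluorescently tagged Sas-4.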